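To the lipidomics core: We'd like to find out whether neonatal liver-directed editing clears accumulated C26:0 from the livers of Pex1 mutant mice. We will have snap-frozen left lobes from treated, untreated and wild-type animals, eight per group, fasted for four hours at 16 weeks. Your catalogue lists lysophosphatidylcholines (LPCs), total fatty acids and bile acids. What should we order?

Thanks for asking first, because two of those panels report the same chain in different chemical pools. A sum over many forms and a measurement of one form needn't move together, since each form has its own sources and lifetime. Our fatty acid method hydrolyzes the sample and counts free and esterified C26:0 together, whereas the LPC method sees one minor carrier. Ordered alone, it could persuade you that nothing had cleared.

At this age, expect treated livers to have nearly wild-type total C26:0 but essentially untreated C26:0-LPC, a known split that remains unexplained. Please order total fatty acids as your primary assay, with C27 bile acid intermediates from the same lobes as support. For each marker that separates your controls, we'll report fractional rescue, (untreated − treated) / (untreated − wild type), with a confidence interval.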